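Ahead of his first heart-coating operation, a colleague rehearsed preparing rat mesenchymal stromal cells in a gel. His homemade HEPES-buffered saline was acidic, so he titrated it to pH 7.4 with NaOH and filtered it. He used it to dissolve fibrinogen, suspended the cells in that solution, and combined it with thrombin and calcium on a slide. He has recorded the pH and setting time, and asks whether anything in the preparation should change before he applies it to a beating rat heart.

The preparation is sound, including the NaOH. The time to worry about adding base is when the carrier is PuraMatrix. That acidic peptide assembles into clumps if neutralized ahead of time, more cells die, and dispersing the clumps yields a coat that soon comes off the heart.

He is making fibrin, which forms when thrombin cleaves fibrinogen. Adjusting the buffer cannot start that reaction, and both the enzyme and the cells work well near pH 7.4. Leaving the buffer acidic would only impair clotting. He can proceed in the ordinary way.

1. He should adjust the buffer to pH 7.4 and sterilize it before adding protein or cells, as he did in rehearsal.

2. He should dissolve the fibrinogen at 37 °C, at twice the intended final concentration, without vortexing it into a foam.

3. He should prepare thrombin and calcium chloride in a separate tube, also at twice their final concentrations. Separate tips will prevent a trace of enzyme from clotting the fibrinogen early.

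4. Shortly before use, he should count the cells and gently resuspend the dose in the fibrinogen.

5. With the heart exposed, he should blot away pooled fluid, combine equal volumes of the two solutions and apply them immediately. His recorded setting time tells him how long he has, and he can lower the thrombin concentration if the mixture clots in the tip.

6. He should wait until the layer has set before closing the chest.

7. As with any new delivery procedure, he should compare viability in spare gel with a saline control and confirm that labeled cells remain on the first hearts. The slide rehearsal establishes his timing, while attachment has to be judged on the tissue itself.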